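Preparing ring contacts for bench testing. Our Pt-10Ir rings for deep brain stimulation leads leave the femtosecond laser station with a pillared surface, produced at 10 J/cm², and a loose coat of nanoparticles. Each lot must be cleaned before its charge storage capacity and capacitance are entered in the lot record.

1. Keep rings out of the sonicator. One minute in ethanol can shear off 5–10 µm of texture, lowering both readings while the rings still look sound.

2. Image marked sites first, because later pictures alone conceal losses.

3. Apply CO₂ snow at about 30° to the stage, just enough to clear the nanoparticles. It stabilizes similarly and usually retains more performance.

4. Revisit those sites and measure what is missing. Snow also removes pieces, up to 2–4 µm on limited evidence.

5. Cycle alongside uncleaned rings and image again, to confirm that cleaned surfaces change much less.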